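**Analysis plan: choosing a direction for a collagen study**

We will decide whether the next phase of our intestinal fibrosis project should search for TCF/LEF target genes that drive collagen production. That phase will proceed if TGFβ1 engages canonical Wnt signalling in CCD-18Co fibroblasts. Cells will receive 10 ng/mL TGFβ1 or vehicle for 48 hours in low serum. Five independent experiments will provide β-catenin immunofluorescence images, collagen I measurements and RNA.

Nuclear intensity will not determine this decision, because in these cells TGFβ1 elevates nuclear and cytoplasmic β-catenin while leaving canonical transcription unactivated. As laboratories report differing responses, we will verify ours.

The imaging endpoint will be mean nuclear signal divided by mean cytoplasmic signal, each corrected with its secondary-only background. This quotient is unaffected by proportional accumulation. DAPI and a whole-cell stain will define the compartments, and both intensities will also be reported. The transcriptional endpoint will be AXIN2 mRNA. Both endpoints will be assessed at 6 and 48 hours against the same experiment's vehicle, in identical serum.

A negative will count only if 5 µM CHIR-99021 induces AXIN2 and APC knockdown raises the quotient over non-targeting siRNA at 48 hours. Otherwise, we will repair the assay and repeat it.

If TGFβ1 induces AXIN2, we will seek TOP/FOP confirmation, irrespective of the imaging, and then begin the target search. If neither endpoint rises and the controls pass, we will direct the next phase towards other routes to collagen, however bright the nuclei become.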